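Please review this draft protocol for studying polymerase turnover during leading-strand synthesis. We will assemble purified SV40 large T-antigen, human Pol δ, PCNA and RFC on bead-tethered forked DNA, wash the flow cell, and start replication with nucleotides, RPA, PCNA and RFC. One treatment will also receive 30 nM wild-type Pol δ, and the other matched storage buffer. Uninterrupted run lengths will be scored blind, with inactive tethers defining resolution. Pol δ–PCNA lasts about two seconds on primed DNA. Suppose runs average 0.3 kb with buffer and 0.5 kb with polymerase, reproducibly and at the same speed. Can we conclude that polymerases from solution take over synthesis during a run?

Reading the longer runs as takeover requires that the difference is real, that added Pol δ causes it by joining the fork, and that the newcomer then extends the primer. Blind scoring, reproducibility and matched buffer support a real effect of the protein. Equal speeds exclude faster synthesis over an unchanged lifetime. None of these observations, however, identifies which molecule makes the extra 0.2 kb.

The two-second lifetime appears to fill that gap, since a polymerase that leaves so quickly should need replacing. But that value applies to primed DNA without a helicase. At SV40 fork speeds, recalled as a few to tens of nucleotides per second, 0.3 kb takes far longer than two seconds, and those runs occur after free polymerase has been washed out. If they represent synthesis, the fork must retain Pol δ, plausibly through T-antigen, allowing it to release and rebind the primer. Brief interruptions could fall below the resolution set by inactive tethers, whether the same polymerase returned or another arrived.

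Retention allows a concrete alternative. T-antigen is a hexamer with potentially several polymerase contacts. An additional Pol δ could occupy one and stabilize the helicase or the resident polymerase without ever touching the primer. The original enzyme would then synthesize 0.5 kb at the same speed, giving exactly the proposed result with no takeover.

These explanations differ in whether the added enzyme needs a working active site. A catalytically inactive Pol δ that retains normal binding should still lengthen runs if its role is structural. If it takes over the primer, it should fail to lengthen them and may shorten or interrupt them.

As drafted, the experiment shows that free Pol δ lengthens runs, but concluding takeover risks mistaking stabilization for exchange. The protocol should add a 30 nM inactive Pol δ treatment, with its binding verified, before that claim is made.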